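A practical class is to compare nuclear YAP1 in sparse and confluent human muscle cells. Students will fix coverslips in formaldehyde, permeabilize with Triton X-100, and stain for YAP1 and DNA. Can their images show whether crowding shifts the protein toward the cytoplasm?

They can. Losses arise when unfixed cells are extracted: RIPA washes YAP1 from human muscle chromatin pellets, so harsh washes require crosslinking intact cells with 1 mM DSP. Ordinary fractionation retains nuclear YAP1 in several cell types, but labs differ, so one checks it by imaging and tries DSP if nuclear YAP1 blots as soluble.

On these coverslips, formaldehyde anchors the protein before any detergent arrives, making DSP unnecessary. Stain as usual, and compare background-subtracted nuclear-to-cytoplasmic intensity ratios between the two densities.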